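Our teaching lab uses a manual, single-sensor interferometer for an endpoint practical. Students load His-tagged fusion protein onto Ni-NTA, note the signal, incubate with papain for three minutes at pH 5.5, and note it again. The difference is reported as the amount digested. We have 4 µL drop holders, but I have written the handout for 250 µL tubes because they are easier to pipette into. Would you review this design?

Three minutes on nickel at pH 5.5 in a tube will release several percent of the substrate uncut, and students will score that as digestion. In the drop holder, net leaching essentially stops. Keep a 60-second tube wash, then add a 30-second wash in a fresh drop. Take the first reading once that trace levels, replace the drop with papain, and take the second reading there too. Evidence for this stability is limited, so verify beforehand that a drop of your chelator-free buffer stays flat for the full three minutes.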